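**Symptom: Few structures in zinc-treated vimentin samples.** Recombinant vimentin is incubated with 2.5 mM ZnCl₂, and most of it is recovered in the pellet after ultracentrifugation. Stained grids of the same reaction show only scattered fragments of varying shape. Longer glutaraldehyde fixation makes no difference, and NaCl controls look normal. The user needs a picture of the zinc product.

The telling detail is a full pellet paired with nearly vacant grids. The product is probably present as large zinc-induced bundles that grid preparation fails to capture, though the step responsible is unknown.

**Remedy:** Run the reaction on the viewing slide itself. Stir 5 µL of 5 mM ZnCl₂ into 5 µL of 10 µM vimentin and cover it. After 15 minutes at room temperature, with no drying, blotting or washing, look for fibres under differential interference contrast, starting at low magnification. Use FITC-labelled vimentin to verify their identity. Continue using grids for the NaCl controls.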